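# Comparing sleep stages with knee fits in intracranial EEG

## Which parameter tracks sleep stage

When intracranial spectra are fitted over 1–45 Hz with a knee, or bend, the exponent is nearly the same in N2, N3 and REM, and higher in wakefulness. Knee frequency is highest in wakefulness and clearly lower in N3 than in N2 or REM. A knee difference between N2 and REM is not established.

The fixed model, a straight line on log-log axes, gives an exponent that separates all three sleep stages. Do not expect those differences in the knee-model exponent. A line fitted across a bend steepens as the bend moves lower, even when the underlying exponent is constant.

## What a lower knee means

A changed neural timescale could explain the stage differences, but this has not been shown. The model assumes a low-frequency plateau, yet the slope below the knee also varies by stage. A steeper slope there, or extra slow-wave power, could drag the fitted knee down. Because knee and exponent estimates covary, this could also hide a real change in high-frequency slope.

## Fitting both models

The knee model is log10 P(f) = b − log10(k + f^χ), with offset b, exponent χ and knee frequency k^(1/χ). The fixed model sets k to zero.

A workable setup uses Welch spectra with 15-second Hamming windows and 50% overlap. In specparam, allow up to eight peaks, 1–12 Hz wide, with minimum height 0 and threshold 2.

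Calculate BIC = N·ln(MSE) + p·ln(N), where N counts frequency bins, MSE is mean squared error, and p is three per peak plus two (fixed) or three (knee). Lower BIC wins, but differences under 2 are weak evidence.

## Checking a knee shift

Compare BIC within each stage, and fit lines well below and well above the knee. If the fixed model wins, use its exponent. Otherwise, report a knee shift if plateaus exist and upper slopes match across sleep stages. Failing that, report both slopes and treat the knee as descriptive.

If you cannot check, or the knee leaves too little range on either side, treat it as descriptive.

## Choosing a measure

This pattern holds for region-level bipolar recordings in focal epilepsy. It is not established for individual patients, other montages or other frequency ranges. In scalp EEG, the knee-model exponent rises from wakefulness to sleep, and the fixed model fits N2 and N3 better.

For simply telling intracranial stages apart, the usual fixed exponent works about as well as knee frequency, though it does not clearly separate wakefulness from REM. If you fit a knee, compare stages by knee frequency, which outperforms that model's exponent, and report both exponents alongside it.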